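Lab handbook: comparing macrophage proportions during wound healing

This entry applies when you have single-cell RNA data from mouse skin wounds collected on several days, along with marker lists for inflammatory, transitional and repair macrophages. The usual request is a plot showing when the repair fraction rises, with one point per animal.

Label cells by Adjusted Neighborhood Scoring before counting. The binned controls in `score_genes` fit abundant markers poorly, so one list can win throughout and conceal a shift.

1. Pool all macrophages so that animals share controls.
2. Rank genes by mean log-normalized expression. Exclude markers in the top 50, which lack matches.
3. Give each marker the 100 consecutive genes, omitting its own list, that best match its mean on average. This removes the offset.
4. Average marker-minus-control expression per list in each cell, and count the highest-scoring labels per animal. These fractions are relative to the pool.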